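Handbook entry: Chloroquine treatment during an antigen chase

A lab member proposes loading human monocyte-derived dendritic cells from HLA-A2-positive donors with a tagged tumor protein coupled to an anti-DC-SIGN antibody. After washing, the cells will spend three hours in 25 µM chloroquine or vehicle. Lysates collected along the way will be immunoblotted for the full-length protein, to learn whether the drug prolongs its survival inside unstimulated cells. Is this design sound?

Run the chase as proposed, with ordinary blot controls. Chloroquine can deplete surface MHC-I on these cells despite a normal minimal-peptide response, and that matters when reduced T cell activation is taken as evidence for a processing route. This experiment measures remaining protein in a lysate, so it needs no MHC-I control.

1. Load one batch of cells, wash it and take a starting sample before splitting it between drug and vehicle. Both arms then begin with the same amount of cargo.

2. Harvest equal numbers of viable cells at each time, because cell loss could otherwise resemble protein loss.

3. Lyse on ice with protease inhibitors, so that digestion does not continue in the tube.

4. Quantify the full-length band within the detector's linear range and normalize it to total protein. Saturated bands and uneven loading distort the decay curve.

5. Express each value as a fraction of the starting sample, which makes donors comparable. If the band consistently persists longer with chloroquine, conclude that the drug slows degradation of the internalized protein.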